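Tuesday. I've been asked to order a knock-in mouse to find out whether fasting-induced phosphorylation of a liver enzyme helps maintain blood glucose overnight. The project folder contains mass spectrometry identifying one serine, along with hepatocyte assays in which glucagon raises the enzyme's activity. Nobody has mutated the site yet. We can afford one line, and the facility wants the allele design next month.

I'd normally order alanine, but if it kills the enzyme, I've bought a functional knockout. Alanine reportedly does that at PLD1 Ser-505, while glutamine blocks phosphorylation and spares basal activity. That's only one site, so I'll try both in cells first.

I need unstimulated activities at matched expression, then (mutant − vector)/(wild type − vector). Before looking at glucagon responses, I'll pick whichever is near one within replicate scatter, however little it resembles serine. That residue goes into the mouse. If neither qualifies, the order waits.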